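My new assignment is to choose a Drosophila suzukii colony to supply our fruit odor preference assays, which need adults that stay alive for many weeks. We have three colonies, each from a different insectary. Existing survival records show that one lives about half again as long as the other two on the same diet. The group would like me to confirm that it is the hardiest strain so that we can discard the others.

I should not discard anything until I know whether the other two are infected. Losing a third of their lifespan would produce exactly this ranking, however often I repeated the assay. In melanogaster, hidden Nora virus is common and may open gaps of 30–60% while infected flies still reach 45–60 days. That evidence is limited, and I cannot borrow those baselines for suzukii.

I will screen all three colonies by RT-qPCR, using assays suited to Nora and other viruses in this species, adults at least three weeks old, a positive control, and a host reference.

One positive means cleaning all three. After checking egg tolerance, I will use 3% bleach for three minutes, followed by two one-minute washes in distilled water. That only removes external agents. Bacteria can return from fresh diet, with no feces from untested flies.

Two generations later I will retest, then compare medians from three independent cohorts by ANOVA with corrected comparisons. Since routine transfers can reinfect colonies, I will handle them separately and test each cohort's old flies before choosing.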